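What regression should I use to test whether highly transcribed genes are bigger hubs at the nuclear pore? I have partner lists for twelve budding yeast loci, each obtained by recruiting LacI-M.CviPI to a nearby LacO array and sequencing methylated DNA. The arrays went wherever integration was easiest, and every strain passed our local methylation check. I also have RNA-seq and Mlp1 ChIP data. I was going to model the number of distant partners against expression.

A quick fit could mistake your cloning choices for an effect of transcription. Arrays within about 3 kb of a pore attachment can return several-fold to over tenfold fewer distant partners than arrays at 6–9 kb, probably because anchoring limits their travel. If your most active genes happen to have the closest insertions, a real positive trend could vanish or reverse. Your local check would not flag this.

Before modeling, calculate each array's distance to its nearest Mlp1 peak, whichever side that is on. Plot both partner count and expression against that distance. Treat close insertions as possible undercounts and remake them at roughly 7–9 kb. If you cannot, restrict the main analysis to loci with comparable offsets around 6–9 kb and show the rest separately.

Then relate count to log expression, using negative binomial regression if enough loci remain. Publish the offsets too.

I would not rescue the close strains with a multiplier or a linear distance term. Sensitivity seems to rise sharply near 6 kb, and the curve is poorly established. Mapping one locus from both positions will show how much it matters there.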